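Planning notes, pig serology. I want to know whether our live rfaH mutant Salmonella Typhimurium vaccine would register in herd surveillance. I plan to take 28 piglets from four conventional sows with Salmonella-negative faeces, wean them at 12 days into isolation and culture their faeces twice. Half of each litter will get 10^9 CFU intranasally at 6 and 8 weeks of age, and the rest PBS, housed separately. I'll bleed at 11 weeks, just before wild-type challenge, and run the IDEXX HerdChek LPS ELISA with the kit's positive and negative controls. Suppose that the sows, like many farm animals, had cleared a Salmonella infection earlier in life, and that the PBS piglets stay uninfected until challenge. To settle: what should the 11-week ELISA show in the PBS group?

Let's start with where a PBS piglet could get anti-LPS antibody without being infected. Negative faeces tell us nothing about a sow's serum, and a previously infected sow may well put specific IgG into her colostrum. Weaning at 12 days doesn't prevent that transfer, because uptake is essentially finished within a day or two of birth. So we should assume that some litters start out seropositive, at levels near or somewhat above their dam's.

Now we set that supply against its loss. The maternal IgG concentration halves roughly every 10 to 14 days through breakdown and dilution, as a 1.5 kg newborn grows to around 30 kg. By day 77 we have had about five to eight half-lives, leaving roughly 0.5 to 2 percent. To remain positive, a piglet would have had to start at about 50 to 200 times the cut-off concentration. A strongly positive sample can saturate the ELISA and hide a high titre, but that much antibody is unlikely from sows whose infections cleared earlier in life. Even a start at ten times the cut-off ends at a fifth of it or less.

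We should also ask whether the piglets' own antibodies to gut enterobacteria could cross-react. These may lift the background a little with age, but the assay mainly detects Salmonella O antigens, and its cut-off is intended for conventional pigs carrying such flora. That could explain an occasional borderline animal, but hardly a positive group.

We therefore expect the PBS group to be seronegative at 11 weeks, with sample-to-positive ratios near baseline and below the kit's cut-off, perhaps with small differences between litters. Maternal antibody could well have registered in the first few weeks, but by this bleed these animals should be a sound negative comparison for the vaccinated group.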